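A pellet of marine algae, grown with selenite and rinsed three times in saline, still has selenite on its surfaces. Extract it, and you'll call that selenium intracellular. Putting phosphate in the washes lowers the carryover, probably because it competes for the binding sites.

Something similar happens when you count bacteriophage entering mammalian cells. Phage gripping a surface sugar can withstand an acid wash and be scored as taken up, whereas a flood of the soluble sugar dislodges it. In each case, bound material passes for contents until you tackle the bond.

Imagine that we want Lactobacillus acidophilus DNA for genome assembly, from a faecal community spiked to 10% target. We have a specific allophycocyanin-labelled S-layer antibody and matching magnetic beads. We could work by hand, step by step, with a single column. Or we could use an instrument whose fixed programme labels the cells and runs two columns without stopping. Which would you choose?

Both routes rely on rinsing to define what belongs, and rinsing mainly removes what is free. Our surface cargo is other bacteria, adhering to the target and following it onto the magnet however specific the antibody. Their DNA could be misread as extra genes in our strain. A second column is unlikely to part them, although that is untested.

Choose the manual route, because you can interrupt it. We have no known competitor to add, but the attachment seems to involve proteins, and trypsin, though poor against that phage, can release these cells while preserving fluorescence and capture. After bead binding, wash away any serum and add about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Then load, wash three times and elute. The evidence is limited to one strain and antibody, so compare yield and sequence purity with an undigested aliquot.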